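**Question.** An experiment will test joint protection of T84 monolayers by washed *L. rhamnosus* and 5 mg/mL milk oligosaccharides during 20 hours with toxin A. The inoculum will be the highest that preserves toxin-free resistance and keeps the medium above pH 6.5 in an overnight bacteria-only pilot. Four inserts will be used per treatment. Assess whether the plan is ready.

**Model answer.** It is not safe to assume that the most tolerated amount of a growing agent is the most useful. A large starting population can reach its ceiling unaided, probably masking part of a supplement's benefit.

This pilot omits both supplement and challenge, so it could select an excessive inoculum and produce a false negative.

Synergy here peaks near 10⁵ cfu/mL and vanishes above 10⁷. Neither pilot criterion locates that peak: overdosed monolayers can appear sound until toxin arrives, and protective combinations acidify to about pH 5. Replace the pilot with a tenfold titration from 10³ to 10⁸ under toxin, testing bacteria alone, oligosaccharides alone and both. Adopt the inoculum with the greatest protection above the sum of the single treatments, and confirm it independently.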